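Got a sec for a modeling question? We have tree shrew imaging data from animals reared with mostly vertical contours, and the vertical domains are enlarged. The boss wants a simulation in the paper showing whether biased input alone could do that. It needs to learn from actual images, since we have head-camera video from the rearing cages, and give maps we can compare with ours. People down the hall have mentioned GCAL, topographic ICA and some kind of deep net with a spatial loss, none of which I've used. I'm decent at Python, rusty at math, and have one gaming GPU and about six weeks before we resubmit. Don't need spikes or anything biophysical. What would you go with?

I'd go with GCAL. It learns from images through simple Hebbian rules, develops smooth, realistic maps on a retinotopic sheet, and suits orientation-biased rearing. The main nuisance is its aging simulator, Topographica, so allow for a Python 2 environment or a small PyTorch port.

1. Spend two weeks reproducing a normal map with the published settings, roughly 100×100 cortical units and 10,000 to 20,000 presentations, then freeze the parameters.

2. In week three, prepare grayscale frames, scaled to tree shrew acuity. Check that vertical energy really dominates, since head tilt and motion blur can change the bias.

3. In weeks four and five, train about ten seeds each on rearing footage, normal footage, and rearing footage rotated 90 degrees. Rotation should enlarge the horizontal domains instead, which rules out a bias built into the model.

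4. Use the last week to compare area per orientation with your data, using the same analysis code.

If you have no normal map after two weeks, topographic ICA is easier to code and can show whether more units come to prefer vertical. Unlike tree shrew cortex, though, its sheet is only locally retinotopic, so expect its domains to vanish in visual space. Before comparing domain sizes, plot its units at their fitted receptive-field centers and check that orientations still cluster. A deep net is only worth the tuning if you need higher visual areas.

In the paper, present a match as showing that biased input is sufficient in the model, which leaves other mechanisms open.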